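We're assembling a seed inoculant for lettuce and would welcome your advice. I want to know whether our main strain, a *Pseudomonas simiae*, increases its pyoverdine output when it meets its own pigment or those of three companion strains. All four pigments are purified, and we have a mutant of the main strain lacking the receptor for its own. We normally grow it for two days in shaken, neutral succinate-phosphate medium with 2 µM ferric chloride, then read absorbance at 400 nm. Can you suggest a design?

Build the comparison on fresh ferrous sulfate. Your usual medium is likely to leave untreated cells short of iron and producing strongly, so any pigment that feeds them iron could score as an inhibitor, including a true inducer. Ferrous sulfate at the same 2 µM can leave production switched off for both days. Its oxidation in air does not make the salts interchangeable, and you need not add a chelator.

1. Make your medium without iron, using 4 g/L succinic acid at pH 7 and acid-washed glass.
2. Pilot the baseline, because this behavior is known from a single *P. putida* strain. You need growth with almost no pigment on 2 µM ferrous sulfate. Failing that, use the lowest concentration that represses.
3. Give triplicate flasks each pigment at 1, 5 or 10 µM, and leave a set untreated. Do this before adding iron, so that binding can precede precipitation.
4. Dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm, and add 2 mL per liter straight away. Set up matching ferric chloride flasks.
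5. Include flasks with only 1 µM ferrous sulfate. This is the iron left unbound by your lowest dose. If it represses, simple sequestration is a poor explanation for induction at that dose.
6. Inoculate lightly and shake for two days at room temperature.
7. Spin out the cells and read A₄₀₀ over 1 cm. Divide by 0.019 and deduct the addition to estimate new pyoverdine in µM.
8. Separately, test whether each companion pigment supports your mutant's growth under iron limitation. Relatedness does not reliably predict this.

Judge induction against the untreated ferrous flasks. A usable companion pigment controls for iron delivery, whereas an unusable one can raise output through starvation. A much stronger response to the strain's own pigment than to usable foreign ones would fit receptor-mediated feedback, though it would not establish it.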